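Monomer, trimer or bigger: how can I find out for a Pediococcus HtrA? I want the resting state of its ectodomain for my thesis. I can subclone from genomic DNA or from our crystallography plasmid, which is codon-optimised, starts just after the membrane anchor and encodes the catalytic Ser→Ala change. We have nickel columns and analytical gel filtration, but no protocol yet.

Best answer: One of your templates was tailored for another job. Inherited constructs bring their modifications along, and a change that helped the earlier experiment can distort the quantity wanted in the next. Here the alanine prevents self-digestion, but it can also make a monomeric HtrA emerge from purification mainly as hexamer. How widely this extends beyond one enzyme is unclear, but your thesis could claim six subunits for a protein that rests as one.

Clone the wild type from the genome and base your answer on that. The mutation's effect has no established mechanism, so even ligand-stripped mutant can't replace it. Match the plasmid's boundaries and tag, purify both natively, and check that the wild type is intact and digests β-casein. Compare their elution at 10, 50 and 200 µM. The few Gram-positive ectodomains on record need no inactivation and are monomeric, so if yours runs near its sequence mass, report a monomer without hunting for a missing trimer.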